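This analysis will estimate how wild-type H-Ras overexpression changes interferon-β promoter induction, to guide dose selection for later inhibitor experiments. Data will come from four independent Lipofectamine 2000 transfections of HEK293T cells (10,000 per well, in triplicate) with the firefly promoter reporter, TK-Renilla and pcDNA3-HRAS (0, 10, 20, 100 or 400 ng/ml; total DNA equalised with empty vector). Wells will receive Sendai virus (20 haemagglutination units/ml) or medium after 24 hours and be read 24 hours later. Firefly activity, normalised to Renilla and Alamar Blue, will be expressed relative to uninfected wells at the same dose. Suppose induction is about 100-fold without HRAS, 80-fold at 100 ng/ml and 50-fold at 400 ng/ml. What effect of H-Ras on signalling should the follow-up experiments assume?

The largest fall in induction comes at the highest plasmid dose, which raises the question of whether the CMV-driven HRAS construct is simply drawing expression capacity away from the reporter. Assuming roughly 100 µl per well, however, the top dose is only about 40 ng, an ordinary amount for HEK293T cells. Balancing with empty vector also keeps the DNA and CMV promoter load approximately constant.

Any remaining burden from making H-Ras would be shared by firefly and Renilla, and by infected and uninfected wells. Because induction is calculated against uninfected wells at the same dose, a general reduction cancels: if expression fell by 30% in both, a 100-fold induction would still read as 100-fold. To halve that ratio, competition would have to act selectively on the virus-stimulated output, and there is little reason to expect that with a modest dose and matched promoter load. Competition is therefore an unlikely explanation for this pattern.

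The result will be read as a dose-dependent reduction in Sendai-induced interferon-β promoter activation by overexpressed wild-type H-Ras. Fold induction is about 20% lower at 100 ng/ml and 50% lower at 400 ng/ml. The inhibition is partial, since a strong 50-fold response remains at the top dose. Triplicates will be averaged and uncertainty calculated across the four independent transfections, where the halving should be easier to resolve than the 20% change.

Follow-up experiments should assume that H-Ras overexpression dampens this response, and use 400 ng/ml as the main dose, with 100 ng/ml as an optional intermediate. This gives a roughly twofold window in which an inhibitor that blocks the H-Ras effect should return induction towards that of empty-vector cells given the same inhibitor.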